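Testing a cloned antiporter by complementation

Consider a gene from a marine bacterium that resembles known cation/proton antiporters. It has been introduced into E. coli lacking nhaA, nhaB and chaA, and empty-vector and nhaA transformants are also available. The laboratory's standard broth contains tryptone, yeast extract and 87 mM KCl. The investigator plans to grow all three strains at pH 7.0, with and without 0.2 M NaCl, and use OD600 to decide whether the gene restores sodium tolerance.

Before using a standard broth, ask whether any ingredient relieves the stress that is meant to stop the negative control. KCl does so when K⁺/H⁺ antiport is scored by rescue from alkali. Added potassium lets this host grow unaided at pH 8.0, which is why that test is run at pH 8.0 with the KCl omitted.

Here the stress is sodium, and the pH is 7.0. There is no alkaline challenge for potassium to relieve, and the host remains sensitive to sodium in its ordinary KCl broth. The plan can proceed as written.

Grow starters in the standard broth, adjust them to equal density, and inoculate replicate tubes with and without NaCl at 1%. Incubate at 37 °C and read at 24 hours, since cells under sodium stress may take about half a day to start growing. All strains should grow without NaCl. With it, the nhaA strain should grow and the empty vector should fail. If those controls hold, growth of the candidate shows that it confers sodium tolerance. Demonstrating exchange itself requires a vesicle assay.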